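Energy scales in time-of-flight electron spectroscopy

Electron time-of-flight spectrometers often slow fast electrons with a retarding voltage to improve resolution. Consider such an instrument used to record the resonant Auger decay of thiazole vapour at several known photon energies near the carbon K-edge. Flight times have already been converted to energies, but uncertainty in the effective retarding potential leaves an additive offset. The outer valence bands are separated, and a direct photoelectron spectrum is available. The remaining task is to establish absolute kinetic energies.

Take the offset from the valence band that best preserves its vibrational envelope on resonance. This matters more than how sharp a band is in direct ionisation or how precisely its energy is tabulated.

The reason lies in the molecule and so applies to any spectrometer. Between excitation and decay the nuclei move, changing which vibrational levels of the ion are populated. An origin that dominates the direct spectrum can become unrecognisable, even at high resolution. Neither the leading edge nor the direct vibrational spacings can then be trusted to locate it. If an excited level is used by mistake, kinetic energies come out too high by about one to a few tenths of an eV, and the error varies with photon energy.

Begin by calibrating the direct spectrum on its adiabatic origin. Bring the direct and resonant spectra to a common resolution, remembering that time-of-flight resolution depends on the electron's energy after retardation. At every photon energy, superimpose each isolated participator, or one-hole, band on its direct equivalent, scaling and sliding it freely. Select the least altered band with a recognisable peak. Make sure it stays measurable, since orbitals with little density on the excited atom give weak participator bands.

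Next, assign that peak the binding energy of the identical feature in the direct spectrum, BE_ref. A maximum takes the adiabatic value only when it coincides with the origin. Locate the peak at KE_ref in each resonant spectrum and add Δ = (hν − BE_ref) − KE_ref to the whole energy axis.

Finally, plot Δ against photon energy at fixed voltages. A curve resembling the absorption profile suggests that the reference is shifting. Distorted bands should show nothing below their adiabatic binding energies except broadening and hot bands. Carry the precision of BE_ref and residual shape differences into the uncertainty.

Experience with this choice is limited and qualitative, so repeat the overlays for every molecule and edge. A clearly identifiable origin remains usable. Where no band holds its shape, rely on a calibrant gas or off-resonance spectra taken at identical spectrometer settings.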